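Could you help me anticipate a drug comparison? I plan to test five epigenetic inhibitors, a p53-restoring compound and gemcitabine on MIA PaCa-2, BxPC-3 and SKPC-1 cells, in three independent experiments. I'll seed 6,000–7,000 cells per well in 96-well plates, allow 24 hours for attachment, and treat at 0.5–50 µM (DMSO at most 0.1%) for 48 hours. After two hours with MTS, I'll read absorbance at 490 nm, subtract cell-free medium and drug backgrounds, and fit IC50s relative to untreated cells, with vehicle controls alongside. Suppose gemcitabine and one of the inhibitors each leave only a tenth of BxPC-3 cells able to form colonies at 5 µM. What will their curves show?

Consider what a BxPC-3 cell experiences after gemcitabine arrives. It takes up and phosphorylates the drug over minutes to hours, and its replication forks stall if it is in S phase. A cell in G1 carries on until it reaches S phase, then stalls too. It may already have lost the ability to found a colony, yet it stays attached, grows larger and keeps making the reducing equivalents that convert MTS. Death often takes several days, so at 48 hours many doomed cells will still count as alive.

That gap is large here. BxPC-3 doubles roughly every two days, so untreated wells will only about double during treatment. Immediate, complete arrest would therefore leave about half the control signal, and enlarged cells could push it higher. To read 10%, you would need to lose roughly four-fifths of the starting metabolic activity within those two days. Some early apoptosis is likely, but probably not that much.

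Your dose range also starts high for gemcitabine, which commonly inhibits proliferation at tens of nanomolar. Between 0.5 and 50 µM, extra drug may do little more to a cell that has already stalled.

I would expect a shallow or nearly flat gemcitabine curve, at very roughly 40–70% of control, despite 10% colony survival at 5 µM. Its fitted IC50 could be unstable, misleadingly high or never reached. The inhibitor's curve need not match. If it kills promptly, it could approach 10% at 5 µM and look much more potent, whereas if it acts through arrest or gradual chromatin changes, it too will stay high. The colony result cannot tell you which. Report these as 48-hour metabolic responses, add a reading at the time of dosing, extend gemcitabine down to about 1 nM, and compare lasting effects by colony formation or regrowth after washout.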